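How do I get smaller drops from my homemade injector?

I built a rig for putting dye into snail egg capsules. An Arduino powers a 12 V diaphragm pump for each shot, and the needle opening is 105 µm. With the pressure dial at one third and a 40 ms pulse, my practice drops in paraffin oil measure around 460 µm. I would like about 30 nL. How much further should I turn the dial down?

Lowering the pressure and making up for it with time is the usual move, but on this kind of rig it tends to raise the smallest reliable dose. Nothing leaves the tip until the air pressure overcomes the meniscus. Your motor starts from rest on every shot, and at low drive it probably reaches that point late and inconsistently. By the time the pulse is long enough to work every time, the drop is already large.

Turn the dial all the way up and program 10 ms, with no restrictor in the line. Photograph a handful of drops next to a scale, then repeat at 8 ms, 6 ms and so on. Once you get blanks or very uneven sizes, go back to the shortest pulse that behaved.

By V = πd³/6, you currently have about 51 nL, and your target is a diameter near 385 µm. Roughly halving your volume is plausible, although this is not established for every pump, so confirm it with a fresh batch. Ease the pressure down if the tip jets. Capsules may push back more than oil does, so check pressure and timing again on spare ones.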